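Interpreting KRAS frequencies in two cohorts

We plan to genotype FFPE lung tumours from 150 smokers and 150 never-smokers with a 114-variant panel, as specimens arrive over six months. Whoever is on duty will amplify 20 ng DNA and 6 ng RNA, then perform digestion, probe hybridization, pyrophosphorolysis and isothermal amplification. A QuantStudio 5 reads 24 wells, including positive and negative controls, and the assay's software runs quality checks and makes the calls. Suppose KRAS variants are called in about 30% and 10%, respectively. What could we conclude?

Let's put the counts on the board: about 45 of 150 smokers against 15 of 150 never-smokers. That is a 20-point gap, with a rough 95% interval of 11 to 29 points. What, besides the tumours' genotypes, could produce it?

Operators, reagent lots and days will all shift the fluorescence somewhat. Those shifts would fail to cancel if we ran smokers in one period and never-smokers in another. Here we run specimens as they arrive, so both groups should pass through the same mix of staff and lots. Each run also has controls, and software applies the same calling rules throughout. Drift could flip a borderline sample, but KRAS drivers are usually clonal and well above the detection limit in adequate tissue. To erase our gap, we would need about 30 extra false calls confined to smokers, or to miss two thirds of the true positives in never-smokers alone. Ordinary run variation is very unlikely to do either.

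We should also ask whether the panel sees both groups equally. Smokers' KRAS mutations lean towards G12C and G12V, while never-smokers have proportionally more G12D, so uneven coverage would not cancel. However, these are all common hotspots that a lung panel of this size would be expected to include. Rare uncovered alleles might lower either frequency slightly, but they could not plausibly create a threefold difference.

We can conclude that panel-detectable KRAS mutations are about three times as frequent in the smokers' tumours as in the never-smokers' tumours in this population. That is a credible biological association and fits the known pattern in lung cancer. It describes the share of tumours carrying KRAS mutations, and does not by itself measure how much smoking raises a person's risk of developing one.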